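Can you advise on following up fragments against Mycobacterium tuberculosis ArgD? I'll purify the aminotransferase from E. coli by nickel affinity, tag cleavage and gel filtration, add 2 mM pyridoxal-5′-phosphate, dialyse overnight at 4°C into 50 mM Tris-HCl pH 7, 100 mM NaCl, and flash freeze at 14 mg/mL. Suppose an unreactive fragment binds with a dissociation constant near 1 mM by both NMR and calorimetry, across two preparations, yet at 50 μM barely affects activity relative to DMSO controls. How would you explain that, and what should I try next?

Start with how much enzyme the fragment can occupy. With a dissociation constant of 1 mM and 50 μM free fragment, occupancy is 50/(1,000 + 50), or about 5%. Even if every bound molecule stopped catalysis, you would keep about 95% of the activity. A competing substrate at its Km would roughly halve that small effect.

Could fragment go missing between the DMSO stock and the enzyme? It might precipitate or stick to plastic, but a compound soluble enough for millimolar titrations should stay dissolved at 50 μM, and catalytic amounts of protein will barely deplete it. Being unreactive, it is also unlikely to be consumed as an adduct with pyridoxal phosphate (PLP). No such loss is needed to explain your result.

The other thing to follow is the cofactor. Some PLP may be lost during purification, but your 2 mM addition should reload the enzyme. Dialysis then removes most free PLP, including that tied up with Tris, while the lysine-bound cofactor should largely survive dialysis and freezing. During turnover it cycles through pyridoxamine phosphate, so a fragment that prefers the resting PLP form has only part of the enzyme available. That could weaken inhibition further, but there is only about 5% to lose. Two preparations and two methods also make a binding artefact unlikely.

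The likeliest explanation is real, weak binding, assayed twentyfold below its dissociation constant. Next, run a dose response from about 0.1 to 5 or 10 mM, as solubility allows, with matched DMSO and pH and substrates near or below Km. At those concentrations, check for effects on the detection signal and any coupling enzyme. Simple competition with substrate at Km would give an IC50 of roughly 2 mM. Then locate the site by substrate competition in NMR or a crystal structure, and grow the fragment if it sits in or beside the active site.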